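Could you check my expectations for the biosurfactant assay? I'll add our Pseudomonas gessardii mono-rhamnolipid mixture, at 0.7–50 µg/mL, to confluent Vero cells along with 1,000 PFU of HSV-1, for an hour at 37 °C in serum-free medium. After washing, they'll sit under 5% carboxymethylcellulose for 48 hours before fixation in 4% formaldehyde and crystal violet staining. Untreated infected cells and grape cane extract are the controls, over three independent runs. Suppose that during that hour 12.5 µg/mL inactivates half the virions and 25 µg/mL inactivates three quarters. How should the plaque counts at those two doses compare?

Each plaque starts from one infectious unit, and the viscous overlay keeps its spread local, so counts should follow the surviving fraction. Half the virus survives at 12.5 µg/mL and a quarter at 25 µg/mL.

The cells meet the surfactant too, without serum to bind it, so could damage to them be removing plaques as well? For that to distort the ratio, 25 µg/mL would have to kill or disable a substantial share of the monolayer. That dose is roughly 50 µM, around or below where mono-rhamnolipids typically form micelles, and wholesale membrane damage generally takes more. The exposure also lasts just an hour before washing, and cells can repair minor membrane injury in a way that virions cannot. I wouldn't expect a meaningful effect at these two doses, and substantial cell loss would be visible as a thin or stripped sheet in your crystal violet stain.

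Taking the untreated count as a nominal 1,000, the surviving fractions give about 500 and 250 plaques. Use wells large enough to resolve those numbers, or scale the inoculum down equally throughout, and normalise to the untreated control within each run.

I'd expect about half as many plaques at 25 µg/mL as at 12.5 µg/mL, corresponding to 75% and 50% inhibition, respectively.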